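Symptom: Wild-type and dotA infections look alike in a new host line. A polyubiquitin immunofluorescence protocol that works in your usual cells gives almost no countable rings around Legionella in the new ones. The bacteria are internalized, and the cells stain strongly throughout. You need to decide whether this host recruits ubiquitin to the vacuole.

Such images can arise because the antibody detects polyubiquitin throughout the cytosol, leaving a coated vacuole no brighter than its surroundings. A low count then cannot establish reduced recruitment.

Reimage both controls in intact cells without saturation. If they separate, count normally, as is usual for mouse marrow macrophages and U937 cells (about 55–80% of wild-type vacuoles positive). If the glow still hides wild-type rims, gently break each host, pellet the nuclei, and stain vacuoles from the supernatant. Masking varies by lab in U937 and remains unproven in Kc167, so check before assuming it.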